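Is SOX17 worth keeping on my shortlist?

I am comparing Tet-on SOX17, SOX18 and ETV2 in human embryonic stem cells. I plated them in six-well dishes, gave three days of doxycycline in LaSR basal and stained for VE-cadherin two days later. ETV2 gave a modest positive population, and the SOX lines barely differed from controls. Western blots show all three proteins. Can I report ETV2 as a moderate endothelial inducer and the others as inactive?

Not yet, because your setup can understate both SOX17 and ETV2. Sparse replating can bring SOX17 from almost nothing to roughly four cells in ten, with no extra induction time or growth factor. ETV2 conversion can roughly triple just by moving from LaSR to plain DMEM/F12.

Run all three factors in LaSR basal, mTeSR and plain DMEM/F12, with everything else matched. Within each medium, leave half the wells alone. Lift the others with Accutase on day 2 and reseed at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline still present. Include uninduced wells.

Read VE-cadherin, CD34 and CD31 individually, and count cells to see whether better purity also means more product. Save FGF2 for afterward, as it mainly raises CD31 in replated SOX17 cultures.

The passaging benefit rests largely on one SOX17 line and may not extend to SOX18, which your paired wells will reveal. Set a factor aside only once it also stays low across densities and induction lengths.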